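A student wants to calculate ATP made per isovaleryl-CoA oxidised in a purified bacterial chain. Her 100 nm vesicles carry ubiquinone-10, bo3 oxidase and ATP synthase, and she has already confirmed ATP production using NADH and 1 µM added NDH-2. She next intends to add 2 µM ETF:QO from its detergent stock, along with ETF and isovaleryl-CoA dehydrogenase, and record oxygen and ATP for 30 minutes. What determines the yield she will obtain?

Each substrate molecule supplies two electrons, so the amount oxidised, S, is twice the substrate-dependent O₂ consumed through bo3. Measured ATP is then A = B + cYS, where B is background, Y is the ideal yield and c is the fraction of proton flow used for synthesis. Gramicidin sets c to zero, giving:

(A − A with gramicidin)/S = cY.

Her answer thus depends directly on c, and no subtraction restores lost coupling. Late addition of ETF:QO supports S but can depress ATP output from around 0.5 µM, probably by letting protons leak. At 2 µM she could calculate zero yield for a functional pathway. Success with NDH-2 says nothing about this other protein.

She should protect c by incorporating ETF:QO while cholate is still present. To 4 mg of liposomes pretreated with 0.5% cholate, she adds about 200 µg synthase, 35 µg oxidase and 120 µg ETF:QO in succession. She incubates for 15 minutes at 4 °C, desalts cold and pellets the vesicles.

Matching NADH-driven ATP from batches with and without ETF:QO indicates that c survived. She can then measure yield using 5 mM substrate.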